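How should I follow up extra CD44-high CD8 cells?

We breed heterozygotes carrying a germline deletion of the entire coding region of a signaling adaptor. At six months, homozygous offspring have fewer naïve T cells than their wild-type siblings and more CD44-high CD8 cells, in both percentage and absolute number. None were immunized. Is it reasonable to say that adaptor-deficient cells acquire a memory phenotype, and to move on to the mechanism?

Yes, that is reasonable. The same flow profile needs more caution in a conditional knockout, where a few cells can avoid Cre-mediated deletion and then multiply to replace failing mutants. Your homozygotes inherited two null alleles, so there are no gene-intact T cells available to take over. The CD44-high cells are mutant, and routine genotyping of each mouse is sufficient.

Report the absolute counts as a loss of naïve cells and an accumulation of memory-phenotype CD8 cells. Keep the word "phenotype", since CD44 expression does not establish previous antigen exposure. Staining for CD62L, CD122 and CD49d will help show whether they resemble virtual memory cells.

For the mechanism, the main alternatives are altered differentiation and homeostatic expansion in an animal short of T cells. The adaptor is also missing from every other tissue, so the cause could lie outside the T cell. Congenically marked mixed bone marrow chimeras would let you ask whether mutant cells still become CD44-high when they share a full compartment with wild-type cells.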